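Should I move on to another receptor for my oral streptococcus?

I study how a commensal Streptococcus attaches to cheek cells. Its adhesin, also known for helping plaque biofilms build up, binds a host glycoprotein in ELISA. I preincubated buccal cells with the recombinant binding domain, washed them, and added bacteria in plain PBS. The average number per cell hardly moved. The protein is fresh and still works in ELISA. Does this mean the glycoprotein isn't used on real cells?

Don't abandon it yet. The biofilm role raises the possibility that your adhesin binds copies of itself. Your domain could be occupying the receptor perfectly well while anchoring incoming streptococci, so the losses and gains cancel. Zinc encourages some adhesins to pair up, but plain PBS is no safeguard.

Your best move is to find a different adhesin that competes for the same glycoprotein and use its domain instead. Divide each person's cells four ways, for that domain, yours, a related nonbinder and buffer. Try 6 µM for 40 minutes at room temperature, wash, then give the bacteria an hour at 37 °C. Use a strain without backup adhesins, plus an adhesin-negative control.

Count blind, covering at least three donors and ten cells per treatment. Express each mean as a percentage of that donor's buffer mean, and also tally the fraction of bacteria in aggregates, taking care to distinguish ordinary chains.

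If the substitute inhibits and the nonbinder doesn't, the two adhesins probably share a receptor. If yours gives neither inhibition nor aggregates, titrate it. The anchoring explanation rests on limited staphylococcal evidence, so check it by coating wells with your domain and seeing whether only adhesin-positive bacteria stay.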